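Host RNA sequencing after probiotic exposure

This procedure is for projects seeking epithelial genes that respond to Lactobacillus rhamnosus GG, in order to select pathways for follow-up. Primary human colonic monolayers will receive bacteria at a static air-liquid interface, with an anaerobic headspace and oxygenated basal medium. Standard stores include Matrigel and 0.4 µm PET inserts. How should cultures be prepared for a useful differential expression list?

A hasty gene list would mistake a collapsing culture for a probiotic response. Sheets on 0.4 µm PET look healthy in air, yet largely die or detach within a day of this coculture.

1. Use 8 µm PET with an anchored, dried collagen I film beneath the Matrigel, because it keeps the sheet intact.
2. Grow bacteria-free controls on that support too, because it raises baseline IL-8 secretion in air.
3. Harvest at 24 hours, because a second day requires washout and reinoculation and adds cell death.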